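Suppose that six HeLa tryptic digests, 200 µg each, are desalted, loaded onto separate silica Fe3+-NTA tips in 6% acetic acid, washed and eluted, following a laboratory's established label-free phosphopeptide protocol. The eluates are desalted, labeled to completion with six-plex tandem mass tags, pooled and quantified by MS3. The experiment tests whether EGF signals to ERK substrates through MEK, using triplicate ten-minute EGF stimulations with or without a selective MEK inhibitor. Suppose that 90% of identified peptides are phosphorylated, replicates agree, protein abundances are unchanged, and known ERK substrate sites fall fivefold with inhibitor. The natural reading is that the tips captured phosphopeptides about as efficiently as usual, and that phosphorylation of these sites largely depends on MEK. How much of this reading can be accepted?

The first thing to check is whether a protocol established for label-free work still applies in your tagged experiment. Iron-NTA capture depends on phosphate coordinating the metal, with acid suppressing competition from carboxylates. Tags could change peptide behaviour, and labeling buffers could disturb the loading conditions, but you add both only after elution. The tips therefore see desalted, unlabeled peptides in the usual solvent, just as the protocol intends.

Your 90% figure measures selectivity, and a tip can be selective while losing many phosphopeptides. It cannot supply a recovery percentage. However, with the established procedure followed and the chemistry at capture unchanged, there is no specific reason to expect unusual losses, and the high selectivity is consistent with normal operation.

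Enriching separately does mean that differences between tips enter the ratios, since pooling comes too late to cancel them. But your triplicates went through separate tips and agree, so random tip variation cannot plausibly produce a fivefold difference that follows treatment. Complete labeling removes unequal tagging as an explanation, and unchanged protein abundances rule out loss of the substrates themselves. Any co-isolation interference remaining after MS3 would tend to shrink the difference.

On the biology, a fivefold fall means that about 80% of the signal at these sites is lost when MEK is inhibited. The inhibitor is selective, the sites are known ERK targets, and ten minutes of stimulation leaves little room for indirect effects through gene expression. Because all six samples received EGF, the comparison does not say how much phosphorylation was induced above baseline, but your stated reading, that it depends on MEK in stimulated cells, does not require that.

You can accept both parts as worded. Ordinary capture efficiency is a well-founded expectation, though not a measured recovery, and the data directly support the conclusion that phosphorylation of these sites largely depends on MEK under EGF stimulation. The workflow needs no change.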